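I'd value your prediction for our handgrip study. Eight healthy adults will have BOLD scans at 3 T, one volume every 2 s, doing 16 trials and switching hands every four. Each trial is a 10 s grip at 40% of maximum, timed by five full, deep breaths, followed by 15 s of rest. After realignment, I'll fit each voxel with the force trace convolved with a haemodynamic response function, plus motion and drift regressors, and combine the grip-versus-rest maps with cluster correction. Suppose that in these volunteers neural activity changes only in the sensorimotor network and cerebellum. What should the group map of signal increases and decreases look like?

BOLD responds to blood flow whatever its cause, so the breathing matters. Five deep breaths in 10 s is hyperventilation at 30 breaths per minute. Each trial should lower arterial carbon dioxide by roughly a few mmHg, constricting vessels and lowering grey matter signal by several tenths of a percent or more, comparable to many motor responses.

Because everyone does this on every trial, averaging and cluster correction will preserve it. Drift terms are too slow to remove a 25 s cycle, and motion regressors capture it only incidentally.

The fitted sign depends on delay. A prompt vascular dip opposes the grip regressor and appears as deactivation. A dip lagging it by about half a cycle falls during rest and appears as activation.

The map should therefore show sensorimotor and cerebellar increases with distorted amplitudes, plus widespread non-neural effects across grey matter and near large veins. Apparent decreases are the natural expectation, but their extent, and any reversal to increases, cannot be settled without measuring the lag. Trials should instead be timed visually with normal breathing, and end-tidal carbon dioxide recorded and modelled. Regression alone cannot reliably rescue the present design, because breathing and gripping are locked together.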